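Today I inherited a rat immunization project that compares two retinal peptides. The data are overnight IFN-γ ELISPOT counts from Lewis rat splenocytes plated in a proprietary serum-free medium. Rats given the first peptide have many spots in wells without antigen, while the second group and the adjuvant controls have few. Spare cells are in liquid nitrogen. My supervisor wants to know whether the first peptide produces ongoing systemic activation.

A well without antigen still contains medium, and serum-free medium can contain proteins that stimulate cells from only one immunization group. My quiet controls therefore cannot tell me where the activation began.

I will split each rat's thawed cells between the original product, which controls for freezing, and protein-free RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and routine pyruvate and penicillin-streptomycin. All groups will get no peptide, irrelevant peptide and matching peptide in both media. I will start at 400,000 cells and 20 µg/mL, staying within 24 hours.

The limited evidence comes from mice, so I must confirm viability and a positive-control response in rat cells. Otherwise, dying cells could pass for clean background.

For each rat and medium, I will subtract no-peptide from matching-peptide spots. If that difference holds up in RPMI while background recurs only in the product, I will report a medium effect and switch every group. Background in both would leave systemic activation plausible but unproven. For now, my supervisor gets counts without that interpretation.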